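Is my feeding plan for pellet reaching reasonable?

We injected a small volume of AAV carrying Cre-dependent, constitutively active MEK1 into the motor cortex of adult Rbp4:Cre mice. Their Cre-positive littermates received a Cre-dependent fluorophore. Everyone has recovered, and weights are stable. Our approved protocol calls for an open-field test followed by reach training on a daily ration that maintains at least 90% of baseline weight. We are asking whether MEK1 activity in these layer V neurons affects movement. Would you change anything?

Keep your usual daily ration, applied identically to both groups. It gives steady motivation, and nothing in this design calls for replacing it.

Feeding becomes a special concern when Rbp4:Cre mice are bred to an inherited activated MEK1 allele. The driver recombines in liver as well as cortex, so those offspring develop enlarged livers and can become ill or die under mild restriction. They should get only a 2-4 hour fast before a 5-minute session, and any sluggishness might be systemic. Your construct arrived by a local cortical injection, however. Cre in the liver has no inherited MEK1 allele to switch on.

You can therefore proceed in the normal order.

1. Run the open field before rationing begins, with the same lighting and time of day for both groups.
2. Record free-feeding weights now that the mice have recovered, and calculate each animal's 90% floor.
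3. Introduce the reward pellets in the home cage so that novelty does not discourage eating.
4. Begin the ration, checking weight and condition daily. Give more food to any mouse approaching its floor, and refer sick animals to veterinary staff.
5. Habituate the mice to the chamber, shape reaching, and train for your standard session length, using one participation criterion throughout.
6. Score successful retrievals divided by attempts while blind to the virus. Confirm that the fluorophore group learns, and report attempts and exclusions for both groups.
7. Finish with histology to verify the location and spread of expression.

If the MEK1 group moves or reaches differently and the injections are on target, you can reasonably attribute that to manipulating the targeted neurons. Your controls already account for Cre, surgery and viral exposure.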